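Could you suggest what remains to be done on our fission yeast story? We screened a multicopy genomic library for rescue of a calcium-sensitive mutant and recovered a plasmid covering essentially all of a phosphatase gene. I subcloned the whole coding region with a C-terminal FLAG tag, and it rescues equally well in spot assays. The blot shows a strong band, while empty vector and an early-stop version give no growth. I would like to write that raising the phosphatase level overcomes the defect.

The experiment that decides your claim is rescue by the untagged, complete gene. "Essentially all" suggests that the insert may end within the coding region, letting translation run into the vector. FLAG also puts foreign residues on that end, so the two plasmids could agree because both make an altered phosphatase. Your controls show that protein is made and needed, but cannot show that the normal form works.

1. Read through both insert–vector junctions and locate the native start and stop codons. If the frame enters the vector, translate to the first stop and list the residues removed and added. Even a tiny change makes this a mutant allele.

2. Amplify the entire gene from wild-type genomic DNA, including its promoter and 3′ UTR, and put it into the library vector without a tag.

3. Spot it alongside the original isolate, the FLAG clone and empty vector on the same calcium plates, since the medium can affect suppression. Comparable rescue supports your sentence.

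4. If it fails, keep the candidate. Rebuild the exact library variant, and make a full-length version with an unrelated tail. Match the promoter and 3′ UTR throughout so that only the coding region differs.

5. If both variants rescue, an altered end matters but its particular sequence does not. If only the library variant works, test the deletion and the extension separately. If the rebuilt variant fails, reconsider the rest of the insert and any regulatory DNA it lacks.

6. Introduce a known phosphatase-inactivating substitution into a construct that suppresses and into the original plasmid. Lost rescue with preserved protein levels means that catalysis is required too.

Evidence on how often altered ends explain a hit is thin, and these plates will not distinguish changes in stability, regulation or binding. For now, write that the FLAG-tagged construct is sufficient for rescue.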